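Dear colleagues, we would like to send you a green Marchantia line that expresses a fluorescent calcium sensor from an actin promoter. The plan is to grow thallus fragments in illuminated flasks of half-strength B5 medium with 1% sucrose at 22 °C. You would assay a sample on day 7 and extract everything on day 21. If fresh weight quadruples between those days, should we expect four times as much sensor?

That forecast uses gain in weight as a substitute for gain in protein, anchored to a single early measurement. It works only if content per gram holds steady. When a culture condition acts slowly, an early sample can look fine even though the harvest will be poor.

The condition we would question is the sucrose. In the moss Physcomitrella, grown in light with the actin5 promoter, 1% sucrose can leave product untouched for a week and then abolish it before three weeks are up. Glucose also causes heavy losses, without extra growth to offset them. The cause is unknown, and your liverwort and promoter may behave differently. If they behave similarly, though, fourfold will be a large overestimate, and the shortfall could be mistaken for a failed extraction.

Before promising a figure, we would grow at least three flasks without sugar alongside three with it, measuring fresh weight and sensor on days 7, 14 and 21. A similar problem should appear as a late fall in sensor per gram relative to the sugar-free flasks. We would also test an auxin directly, giving a third, sugar-free set 10 µM 1-naphthaleneacetic acid. In the moss this raises product, although it induces the same filament type as sugar; Marchantia may need a different dose. We would then produce your batch without sucrose unless it wins on total sensor at harvest.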